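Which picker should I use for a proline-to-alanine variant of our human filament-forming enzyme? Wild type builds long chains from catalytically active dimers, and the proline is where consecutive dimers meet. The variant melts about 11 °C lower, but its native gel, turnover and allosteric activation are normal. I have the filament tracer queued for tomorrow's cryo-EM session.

Start with a blob picker. An altered contact plus lower stability warns that your grids may hold almost entirely dimers. Dimers can account for normal activity and activation, and gel bands cannot establish filaments in ice. Pick at dimer size, use a box 1.5–2 times its longest axis, add a larger pick for tetramers and leave helical symmetry off. Trace only if micrographs or reference-free classes reveal filaments. Evidence for this pattern is still thin, so check against wild type frozen at the same concentration in the same buffer.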